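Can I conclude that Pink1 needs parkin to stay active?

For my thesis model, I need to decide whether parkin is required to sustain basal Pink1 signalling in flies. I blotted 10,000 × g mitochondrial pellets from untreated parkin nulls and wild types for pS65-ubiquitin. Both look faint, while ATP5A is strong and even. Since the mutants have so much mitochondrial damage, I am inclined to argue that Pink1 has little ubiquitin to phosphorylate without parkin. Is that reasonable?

Those pellets cannot support that model. Parkin nulls accumulate plenty of pS65-ubiquitin, but it sits on enlarged, disrupted mitochondria that crude enrichment largely misses. They may leave with the debris or fragment, though neither is proven. They contain little ATP5A, so your even bands cannot demonstrate their recovery.

Bead-beat whole, age-matched young flies in cold RIPA with protease and phosphatase inhibitors, and only then spin. Blot 30 µg, normalise to total protein and include Pink1 nulls. Strong Pink1-dependent signal in your mutants would show that phosphorylation continues without parkin.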